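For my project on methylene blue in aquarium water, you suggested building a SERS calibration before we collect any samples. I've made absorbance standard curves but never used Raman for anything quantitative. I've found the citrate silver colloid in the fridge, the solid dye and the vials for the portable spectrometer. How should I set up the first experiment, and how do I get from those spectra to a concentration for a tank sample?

Start by finding the working range, using standards in dye-free aquarium water because its salts and organics change the signal.

- Make a 1 mM stock, then a blank and standards at 0.01, 0.03, 0.1, 0.3, 1 and 3 µM in plastic tubes, since glass adsorbs the dye.
- Mix 800 µL colloid with 100 µL standard, then add 100 µL of 0.5 M NaCl, scaling to your vials.
- Measure after exactly two minutes, in triplicate, with one colloid batch and fixed settings, initially five seconds.

Plot the baseline-corrected area near 1625 cm⁻¹ against standard concentration and fit the linear part, as SERS plateaus. Treat tank samples identically, read off the concentration and multiply by any extra dilution. Check recovery with a spiked sample, and use standard addition if it falls outside 80 to 120%.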